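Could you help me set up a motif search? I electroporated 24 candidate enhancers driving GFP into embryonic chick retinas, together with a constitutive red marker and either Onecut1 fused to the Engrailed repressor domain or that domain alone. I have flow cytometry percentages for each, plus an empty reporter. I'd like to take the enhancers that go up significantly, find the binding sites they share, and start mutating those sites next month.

Settle your input list first. Such fusions can lift even unrelated enhancers roughly 2- to 4-fold, which an empty reporter can miss, so your motifs could come from bystanders. That range is thinly supported, so measure yours.

Rerun the candidates under both effectors alongside a detectably active enhancer from an unrelated retinal cell type, in the same backbone. Onecut1 should control neither that enhancer nor its cell type. Divide each candidate's fusion-over-control fold change by this enhancer's. Search only candidates that rise significantly and whose ratio clearly exceeds 1 in two independent experiments.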